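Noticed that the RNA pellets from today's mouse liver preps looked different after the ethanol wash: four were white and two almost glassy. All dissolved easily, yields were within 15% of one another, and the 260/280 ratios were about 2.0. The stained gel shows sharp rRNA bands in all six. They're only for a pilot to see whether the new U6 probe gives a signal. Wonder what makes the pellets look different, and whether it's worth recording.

The difference is almost certainly harmless. White pellets usually hold a little more salt or, from liver, glycogen, while cleaner or drier RNA tends to look glassy. With similar yields, good ratios, easy dissolving and sharp rRNA bands, I have no reason to doubt any of the six.

It's worth one line in the notebook saying which tubes were which. I can also glance at the 260/230 readings if they were saved, since a low value would suggest carryover, but nothing needs cleaning up for this pilot.

I'll go ahead with the U6 blot, using about 5 micrograms per lane and including both kinds of prep. U6 is abundant, so I should see a clear band just above 100 nucleotides.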